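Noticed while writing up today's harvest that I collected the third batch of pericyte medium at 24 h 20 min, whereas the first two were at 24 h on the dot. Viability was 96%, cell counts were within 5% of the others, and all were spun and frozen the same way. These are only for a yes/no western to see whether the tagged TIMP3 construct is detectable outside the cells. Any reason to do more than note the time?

No, noting the time is enough. Twenty minutes adds about 1.4% to a 24 hour collection, which won't affect a yes/no western, and your viability and counts are reassuring. Run all three batches as planned.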